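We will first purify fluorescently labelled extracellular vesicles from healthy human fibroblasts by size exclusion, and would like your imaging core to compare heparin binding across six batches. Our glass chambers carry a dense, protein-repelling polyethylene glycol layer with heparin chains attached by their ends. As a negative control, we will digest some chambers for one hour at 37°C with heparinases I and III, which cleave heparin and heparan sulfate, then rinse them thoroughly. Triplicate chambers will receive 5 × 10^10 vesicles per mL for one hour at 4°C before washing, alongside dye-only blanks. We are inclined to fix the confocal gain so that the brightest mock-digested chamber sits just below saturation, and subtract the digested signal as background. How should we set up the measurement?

Your subtraction works provided that digestion removes heparin without otherwise changing how sticky the chamber is. On a simple adsorbed coating, digestion might uncover glass that captures vesicles and inflates the background. Your chains are attached by their ends to dense polyethylene glycol, which heparinases cannot cleave, so what remains is the same repellent layer with short sugar stubs. Any weak binding to those stubs would make the difference slightly conservative.

Leftover enzyme could in principle keep working and strip heparan sulfate from the incoming vesicles. However, it would have to stay on a protein-repelling surface through thorough rinsing and then act at 4°C, so I would dismiss that. The cold similarly slows any vesicle enzymes that might attack the heparin during binding.

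Vesicles will also accumulate throughout the hour, raising the question of whether crowding could hide batch differences. A 100 nm vesicle in cold buffer diffuses roughly 100 micrometres in that time, and your concentration is 0.05 vesicles per cubic micrometre. That delivers about five per square micrometre even with perfect capture, covering only around 4% of the surface. Crowding is therefore unlikely, although spots may overlap optically, making mean intensity the natural readout.

As for the gain, setting it on the brightest mock-digested chamber keeps all six batches on one unclipped scale. The digested chambers may look almost black, but a background that small contributes little error to the difference. Detector offset cancels in the subtraction, and your dye-only blanks will show whether the label itself sticks to heparin.

I am fairly confident that you can go ahead as planned. Fix the gain just below saturation, image equivalent fields at the glass surface with identical settings, and average the fields within each chamber. For each batch, report the mock-digested mean minus its digested mean, with uncertainty calculated from the replicate chambers.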